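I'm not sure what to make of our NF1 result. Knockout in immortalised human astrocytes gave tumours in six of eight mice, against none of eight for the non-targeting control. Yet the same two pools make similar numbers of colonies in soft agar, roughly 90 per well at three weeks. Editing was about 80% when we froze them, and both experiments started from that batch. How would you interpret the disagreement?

My best bet is that both results are real, and NF1 loss supplies something these cells need in a mouse but not in your agar. Your controls already grow without anchorage, which evidently isn't sufficient for tumour formation. Six of eight against none of eight is good evidence (two-sided Fisher's exact p of about 0.007), and the agar doesn't undermine it.

The likeliest reason is that rich medium hides the advantage. Neurofibromin helps switch RAS off, so its loss tends to matter most when growth factors are scarce. Repeat the agar at 10%, 2% and 0.5% serum, or titrate your growth supplements, using triplicate wells in three runs. For a quicker indication, starve both pools overnight and blot for phospho-ERK before and 5, 15 and 60 minutes after stimulation. I'd expect higher or more prolonged signalling in the knockout. Measure colony diameters in your existing images first, since equal counts can conceal a growth difference.

Next, the assays may be sampling different cells. Ninety colonies is probably a small fraction of those plated, and could come from a subpopulation that grows regardless of NF1, while the mouse has longer to select true nulls. Also, 80% editing includes in-frame changes and cells retaining a working allele. Sequence the target site and blot for neurofibromin in the thawed pool, cells at the agar passage and any tumour tissue, remembering that mouse stroma contributes protein. Enrichment of frameshifts in tumours would support selection for NF1 loss.

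If low serum reveals nothing, the advantage may depend on things agar lacks, such as stromal support or blood vessel recruitment. Staining for Ki-67, CD31 and Iba1 could suggest leads, though you have no control tumours for comparison.

The main alternative, if this rests on one guide, is an off-target effect or a rare clone in that pool. Reproducing the tumours with a second guide in a fresh transduction would address both, and is where I'd spend any further mice.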